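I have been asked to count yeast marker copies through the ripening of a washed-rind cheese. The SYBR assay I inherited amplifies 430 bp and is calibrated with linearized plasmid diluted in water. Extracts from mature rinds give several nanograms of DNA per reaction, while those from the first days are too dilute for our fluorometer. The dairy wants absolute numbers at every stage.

Most people would run the plate, approve the standard curve and perhaps test the cheese for inhibitors. None of that tells me whether the standards themselves amplify poorly. With a product this long, wells containing hardly any DNA can lag, which would inflate my mature-rind counts. The early extracts might lag too, exaggerating the apparent growth.

So I need background DNA in the master mix itself, where it reaches the early extracts as well as the plasmid. I will use pUC19 at 0.05 ng/µL final, after checking that my primers cannot bind it. I cannot assume BSA would do the same job.

The evidence is limited to one laboratory's microbial and soil work, so I will run wells with and without it. From raw traces, I will estimate baselines and fit log10 fluorescence against cycle across four to six exponential cycles. Each slope gives a percent efficiency of 100 × (10^slope − 1). I want plasmid, young rind and mature rind to agree, with clean blanks and unchanged melt peaks, before reporting anything.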